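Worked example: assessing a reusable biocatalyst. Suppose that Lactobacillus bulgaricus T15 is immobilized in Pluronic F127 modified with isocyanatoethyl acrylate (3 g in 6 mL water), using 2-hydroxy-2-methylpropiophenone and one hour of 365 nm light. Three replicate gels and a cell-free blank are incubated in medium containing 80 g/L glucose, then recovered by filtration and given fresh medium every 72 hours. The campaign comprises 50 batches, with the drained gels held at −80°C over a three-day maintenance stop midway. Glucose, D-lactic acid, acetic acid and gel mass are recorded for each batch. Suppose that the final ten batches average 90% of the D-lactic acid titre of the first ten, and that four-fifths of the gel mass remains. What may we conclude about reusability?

Let's follow the carbon. Glucose enters the gel and becomes D-lactate, cells or a little acetate, or stays unused. Most lactate leaves in the filtrate, while some remains in the gel's water. Those few millilitres can shift product into the next batch, but cannot sustain fifty batches, and our blank checks the background.

Now we follow the cells. Some escape and ferment in the broth, but filtration removes most of those, so the gel is what carries activity forward. Freezing may kill some, yet survivors can regrow, and our final ten batches come well after the stop. Any lasting damage is already included in the 90%.

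Could the titre hide a slowdown? If glucose runs out or acidity stops fermentation before 72 hours, a slower gel can reach the same endpoint. That limits claims about rate, but leaves output per batch intact. Likewise, our balance weighs water and biomass along with polymer, so it reports net gel recovery.

We may conclude that the preparation is reusable for fifty 72-hour batches, about 150 days of operation including one freeze and thaw, retaining 90% of its early titre and 80% of its mass. This describes a gel carrying a self-renewing population under that schedule.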